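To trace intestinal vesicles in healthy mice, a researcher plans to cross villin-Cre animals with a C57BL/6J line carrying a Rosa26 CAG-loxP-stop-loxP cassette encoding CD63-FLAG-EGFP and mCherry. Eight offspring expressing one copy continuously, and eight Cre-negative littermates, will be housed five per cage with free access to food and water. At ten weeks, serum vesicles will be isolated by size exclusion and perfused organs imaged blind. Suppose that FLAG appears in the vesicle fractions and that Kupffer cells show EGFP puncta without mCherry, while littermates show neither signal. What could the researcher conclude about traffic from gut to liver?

Let's draw the route from intestinal epithelium to portal blood to the Kupffer cells lining the liver sinusoids. Cells that recombine the cassette should make both colours, while cells receiving vesicles should mainly acquire the membrane-bound EGFP.

First, could Kupffer cells be making the reporter or swallowing whole labelled cells? Either should bring mCherry along. It tolerates acidic compartments better than EGFP, so selective loss of red is an unlikely explanation. Green puncta alone fit uptake of CD63-rich material, and the negative littermates argue against autofluorescence.

Next, let's compare rates. Roughly speaking, circulating vesicles clear in minutes, internalised EGFP fades or degrades over hours, and the epithelium renews every three to five days. Renewal doesn't exhaust the label, because villin-Cre also recombines the stem cells. At ten weeks we therefore see a steady state reflecting recent delivery. With around a millilitre of portal blood arriving each minute, first-pass capture could greatly reduce the serum signal, and quenching could hide much of the uptake. Both would make us underestimate traffic, and neither would create these signals.

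Finally, is the gut really the source? Villin-Cre can be active elsewhere, notably in kidney tubules in some lines. But tubular vesicles go largely into urine, while the much larger intestinal epithelium drains directly towards the liver. The organ images let us check for other mCherry-positive sources. Cage mates may eat labelled faeces, but that material would have to survive digestion and cross the gut wall, and any co-housed negative littermates show that this gives no detectable signal.

Provided mCherry shows the expected intestinal distribution, we can conclude that gut epithelial CD63-bearing material enters the blood and is taken up by Kupffer cells in healthy mice, most likely as vesicles. We cannot infer the rate, the fraction captured, whether it travelled by portal blood or lymph, or whether its cargo functions in the liver.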